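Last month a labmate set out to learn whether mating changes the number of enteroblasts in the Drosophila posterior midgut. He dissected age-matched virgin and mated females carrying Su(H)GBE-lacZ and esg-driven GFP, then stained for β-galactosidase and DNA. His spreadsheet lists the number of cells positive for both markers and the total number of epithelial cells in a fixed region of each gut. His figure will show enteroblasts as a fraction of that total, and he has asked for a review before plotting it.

His approach is sound. Su(H)GBE-lacZ causes trouble when someone uses it to measure Notch activity within intestinal stem cells, whose low baseline it fails to register. That job calls for E(spl)mβ-lacZ, which shows weak stem cell expression along with a much stronger enteroblast signal, and for Notch RNAi to verify that the weak expression goes away.

Here, the quantity being compared is a count of enteroblasts. Nothing in the figure depends on a stem cell's intensity. A reporter that lights up enteroblasts and leaves stem cells dark is well suited to separating the two among GFP-positive progenitors, so he has no reason to change stocks.

He should go ahead with one positivity criterion for both groups, ideally applied blind to mating status. For each gut, he should divide the double-positive count by the epithelial total, then compare groups with the gut as the unit of replication. Showing the raw counts as well will reveal whether the denominator has shifted. The legend can describe the result as the fraction of Su(H)GBE-positive enteroblasts.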